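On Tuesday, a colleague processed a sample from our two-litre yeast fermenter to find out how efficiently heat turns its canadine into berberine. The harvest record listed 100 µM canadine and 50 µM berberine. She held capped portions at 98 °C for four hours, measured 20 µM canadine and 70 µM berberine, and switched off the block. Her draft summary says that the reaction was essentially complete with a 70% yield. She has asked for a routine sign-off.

Most people would likewise stop once the canadine was mostly gone, but that does not show that berberine has finished forming. Canadine vanishes early in this oxidation, and the material probably lingers in partly oxidized forms. Newly formed berberine can increase severalfold between four and 36 hours.

The yield also needs correcting. Subtracting the berberine present at harvest gives (70 − 50)/100, or 20%. Of the 80 µM canadine consumed, 60 µM is unexplained and may still become product.

Before sign-off, she should heat replicate capped portions with equal headspace at 98 °C and assay them at 0, 4, 12, 24, 36 and 48 hours, using standards that reach 150 µM. The run ends when berberine shows no increase beyond replicate scatter between widely spaced samples. She should then report final minus initial berberine, divided by initial canadine, and only then describe any shortfall as loss.

She should not assume the answer will reach 70%. Some broths give about 80% and others nearer a third, and the reason is unknown.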